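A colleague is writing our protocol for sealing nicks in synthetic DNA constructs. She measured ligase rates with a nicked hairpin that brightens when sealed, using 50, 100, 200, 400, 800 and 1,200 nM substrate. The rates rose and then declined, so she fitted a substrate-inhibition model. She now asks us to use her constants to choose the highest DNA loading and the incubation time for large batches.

Check the decline on a gel before letting it set any loading limit. A concentrated beacon can brighten late while ligation proceeds normally, so her Ki may describe only the readout, and the batches could end up needlessly dilute.

She should ligate an end-labelled, quencher-free version across the same range under matching conditions, stop early, and run a urea gel. Compare fraction ligated × substrate concentration, since the fraction alone falls with ordinary saturation. Inhibition deserves consideration only if these amounts also fall.

The incubation time needs new constants too. Have her inspect the raw traces for lags and place eight concentrations safely below their onset, probably across 10–225 nM, even if that reaches only twice Km. She should divide initial slopes by the difference between sealed and nicked calibration slopes, then fit v = Vmax[S]/(Km + [S]). Retaining delayed points would tend to lower both constants.

A ceiling near 300 nM rests on thin evidence, so her traces must decide. Vmax will be extrapolated, so she should confirm the chosen incubation on a gel.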